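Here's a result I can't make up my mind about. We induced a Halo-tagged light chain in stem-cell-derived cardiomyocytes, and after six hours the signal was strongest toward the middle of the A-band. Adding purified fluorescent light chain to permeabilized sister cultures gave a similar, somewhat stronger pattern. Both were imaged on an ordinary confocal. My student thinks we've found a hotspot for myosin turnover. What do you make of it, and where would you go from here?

I'd bet on light chain exchange rather than myosin turnover. Permeabilized cells reproduce the pattern with essentially no synthesis, and light chains swap on existing myosin. Confocal blur can also make a uniform A-band look brightest centrally.

First compare both profiles with total myosin, or Halo light chain expressed for several days. If they match, there's no hotspot. If the excess survives, label permeabilized cells in rigor and relaxing solution, ideally at two sarcomere lengths. Rigor exchange in skeletal muscle can favor the less crowded region outside actin overlap, but this varies between preparations and may not apply to your cells, especially live ones. A peak that tracks the non-overlap zone points to accessibility.

To test turnover itself, pulse-chase Halo-tagged heavy chain with two ligand colors over one to three days, preferably using SIM or STED. Your student needs old heavy chain leaving where new arrives.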